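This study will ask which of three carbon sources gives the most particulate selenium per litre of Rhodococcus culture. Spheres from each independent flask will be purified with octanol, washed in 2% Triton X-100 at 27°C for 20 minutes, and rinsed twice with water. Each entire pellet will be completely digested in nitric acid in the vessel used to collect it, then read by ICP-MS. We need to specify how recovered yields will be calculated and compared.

The choice of detergent matters when a result depends on particle size or an intact cap. Triton can aggregate bacterial selenium particles more than boiling 10% SDS despite stripping less, and size results after SDS vary between labs. Work of that kind calls for separate checks of aggregation and cap composition.

Here, each whole pellet is dissolved before measurement. Clustered and single spheres give the same selenium in the digest, so the wash will proceed as written.

1. We will bring each digest to a known volume and read it against acid-matched selenium standards, with the usual internal standard and digestion blanks.
2. We will calculate recovered yield as (C − B) × F × V / L. C and B are the sample and blank concentrations in mg/L, F is the dilution factor, and V and L are the digest and culture volumes in litres.
3. We will compare carbon sources by one-way analysis of variance, treating flasks as replicates, and report pairwise differences in milligrams per litre with Tukey confidence intervals.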